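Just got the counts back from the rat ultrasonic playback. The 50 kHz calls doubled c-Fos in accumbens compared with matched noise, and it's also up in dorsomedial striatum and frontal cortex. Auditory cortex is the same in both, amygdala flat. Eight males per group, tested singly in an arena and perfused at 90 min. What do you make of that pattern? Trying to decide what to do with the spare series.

That looks like an appetitive social approach response, which fits what 50 kHz calls do. Equal auditory cortex counts suggest the noise was a reasonable match, and a flat amygdala is unsurprising, since it's more associated with 22 kHz calls.

The main alternative is movement. These calls provoke approach and exploration, which could themselves raise striatal and frontal c-Fos. If you have video, check whether counts track distance traveled or time near the speaker within each group, though eight rats will only give a hint.

I'd use the spare series in this order:

- Double-label c-Fos and tyrosine hydroxylase in the VTA, with substantia nigra for comparison. Selective recruitment of VTA dopamine cells would support the motivational reading, although a negative wouldn't exclude dopamine release.
- Use the striatal sections to ask whether the activated cells are D1 or D2 neurons. In situ hybridization is cleaner than receptor antibodies, provided your storage preserved RNA.
- Keep the remainder in cryoprotectant at −20°C for repeats.

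Before staining anything, recount your existing slides with accumbens split into core and shell, and frontal cortex into prelimbic, infralimbic and motor areas. Add dorsolateral striatum too. Increases in shell and medial prefrontal cortex with flat motor regions would argue against simple locomotion, and that check costs no tissue.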